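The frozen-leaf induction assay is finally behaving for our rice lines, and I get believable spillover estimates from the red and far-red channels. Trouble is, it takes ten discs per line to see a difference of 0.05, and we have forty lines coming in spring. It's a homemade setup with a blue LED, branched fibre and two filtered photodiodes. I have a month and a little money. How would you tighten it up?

I'd spend it on a rigid, light-tight holder, since mounting probably contributes more scatter than your electronics.

1. First compare repeated plateau readings, remounts of one frozen disc, and different discs to separate electronic, positioning and leaf variation.
2. Fix the fibre distance, mask a 3 to 4 mm window and keep frost off. Make several holders for loading ahead.
3. Punch mid-blade from the youngest fully expanded leaf, avoiding the midrib, and dark-adapt for 30 minutes.
4. If electronics dominate, buy a constant-current LED driver and simultaneous 16-bit acquisition.
5. Subtract blanks and fit far-red against red over the whole rise.

Halving the standard deviation would cut ten discs to three or four. In spring, take those from separate plants, randomise the order and include a reference line daily.

For accuracy, borrow filters spanning 730 to 780 nm and choose the one giving the lowest Fv/Fm, probably near 750 nm. PSII's long emission tail still inflates spillover there, but less than on either side.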